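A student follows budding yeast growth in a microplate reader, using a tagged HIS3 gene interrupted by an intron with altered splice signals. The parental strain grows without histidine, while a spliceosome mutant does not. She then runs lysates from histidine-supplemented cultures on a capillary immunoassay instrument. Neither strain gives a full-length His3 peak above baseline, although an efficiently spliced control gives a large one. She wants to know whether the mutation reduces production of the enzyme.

**1. Do the matching traces show that the strains splice equally?**

No. Growth can require less enzyme than the instrument detects. An intron weak enough to stop mutant growth may leave the parent with only a trace of protein. The control shows that the assay works, but two values below its detection limit cannot be compared.

**2. What should she change?**

She should build introns ranging from efficient to weak and test each in both strains, by growth and by immunoassay. She can keep the weak construct for growth curves. For protein, she should choose an intermediate one whose parental peak stands well above baseline and whose mutant peak is clearly smaller. Both strains may grow with that construct. The strongest intron may splice well in both and hide the defect.

**3. How can she connect results from different constructs?**

She should present the whole series together and measure spliced RNA by quantitative RT–PCR, using a validated exon-junction primer and a reference transcript from the same plasmid. This also tests whether the protein difference reflects less spliced message.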